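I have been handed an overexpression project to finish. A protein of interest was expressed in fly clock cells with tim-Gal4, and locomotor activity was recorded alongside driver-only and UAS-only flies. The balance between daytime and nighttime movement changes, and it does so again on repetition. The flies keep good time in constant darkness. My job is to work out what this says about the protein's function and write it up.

I should drive two unrelated proteins with the same tim-Gal4 and compare ours directly with them before writing anything about function. Our experimental flies differ from the controls in two ways: they have extra amounts of this particular protein, and they bear the burden of making a driven protein at all. Even β-galactosidase or luciferase can move the day/night balance with this driver, so our whole effect could be nonspecific. Repeating the experiment would simply repeat the artifact. Good timekeeping is no comfort either, because period and rhythm strength can stay intact.

I will use UAS-lacZ and UAS-luciferase, matched to our line for background and copy number, and for vector and insertion site if I can. Three driven genotypes, three outcrossed UAS lines and the outcrossed driver make seven. If our protein is an enzyme, a catalytic mutant with and without the driver makes nine.

All of them go into one run, about 32 flies apiece, for five days of light-dark and at least four of darkness. Each fly gets an index, (D − N)/(D + N), from its mean day and night activity. I will keep the lighting conditions apart and look at D and N too, since either could move the index.

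Setting each unrelated protein against its parental controls will give me the artifact's direction and size. I need my own estimate, as the evidence covers only males and this driver, and the mechanism is untested.

The deciding analysis is ANOVA with Tukey's test. Ours must differ consistently from both unrelated proteins and its parental controls, in a way the UAS-only lines cannot explain. To credit catalysis, I also need the wild type to differ from the mutant at comparable protein levels. The mutant alone will not do, because a shared phenotype could mean residual activity, binding or burden.

If the unrelated proteins reproduce our shift, I will report no evidence of a specific effect. Until they are tested, my draft will call specificity unresolved.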